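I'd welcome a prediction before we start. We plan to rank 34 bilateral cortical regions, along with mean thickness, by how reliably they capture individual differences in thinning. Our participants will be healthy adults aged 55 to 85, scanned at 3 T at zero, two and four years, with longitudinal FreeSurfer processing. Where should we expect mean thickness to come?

One of your entries is built from all the others, and you're ranking on a ratio of signal to noise. An average keeps what its inputs have in common and dilutes the rest, on both sides of that ratio.

Your signal is the variation in people's true thinning rates. If you think only of local errors cancelling, you'll predict first place, forgetting that local differences in thinning cancel too. If you think only of motion affecting the whole cortex, you'll predict a low place, forgetting that real thinning is also shared among regions.

Argument alone can't give the balance, but in healthy adults it comes out nearly even. Expect mean thickness near the middle or a bit above, perhaps a third of the way down.

Hold the exact position loosely, because datasets disagree considerably. Estimate slope variance, S, from cohorts with four or more scans covering more than four years, and error variance, E, from rescans separated by days to weeks. Calculate S/(S + E/8) for your schedule, repeat with different cohorts supplying each component, and inspect both S and E before explaining any rank.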